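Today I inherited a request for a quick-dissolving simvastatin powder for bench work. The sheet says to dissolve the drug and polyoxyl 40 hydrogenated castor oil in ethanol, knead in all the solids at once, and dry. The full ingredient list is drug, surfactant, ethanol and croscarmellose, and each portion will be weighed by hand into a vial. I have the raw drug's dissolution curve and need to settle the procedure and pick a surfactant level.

Does kneading everything together need a second thought? It does when microcrystalline cellulose is included for flow. Drying a drug solution with that filler can make release slower or faster than a dry blend's. Labs get mixed results, so anyone using it should try adding it after drying and check that against both a dry blend and a batch dried with it.

My ingredient list has no microcrystalline cellulose. Croscarmellose is a cellulose derivative, but it is the swelling carrier that I want the drug on. Hand-weighed portions also give me no reason to add a flow aid. There is no filler to hold back and no second order of addition to compare, so I'll follow the sheet.

1. I'll make three solutions in as little ethanol as possible, with 0.25, 0.5 and 0.75 parts surfactant per part of simvastatin.
2. I'll knead each with 2.5 parts croscarmellose in one go.
3. The batches will dry at 40 °C for a day. I'll sieve them all to 0.3–0.85 mm so that granule size doesn't confuse the comparison.
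4. I'll assay drug content and weigh out equal doses.
5. I'll run paddle dissolution in triplicate under the conditions used for the raw drug, sampling closely around ten minutes. An ordinary dry blend will show whether solvent loading is worth the effort.
6. I'll take the lowest surfactant level that gives the early release we need.

Those amounts are starting values from ezetimibe, so my own curves will have to confirm that they suit simvastatin. I can record solubility and crystallinity for the file, but the request is for speed, and I'll choose on that directly. The procedure stands as written, and I can book the oven for tomorrow.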